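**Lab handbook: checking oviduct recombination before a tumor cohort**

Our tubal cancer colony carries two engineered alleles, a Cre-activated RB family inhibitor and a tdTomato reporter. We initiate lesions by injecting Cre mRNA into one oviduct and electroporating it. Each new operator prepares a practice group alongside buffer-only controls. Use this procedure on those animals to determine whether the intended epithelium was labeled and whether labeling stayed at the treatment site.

A local comparison is appropriate for this colony. A wider survey is needed when animals inherit Cre: Pax8rtTA;TetOCre, for example, recombines thymic epithelium without doxycycline while sparing the untreated oviduct, which leads to lethal overgrowth when the RB family is inactivated. Such lines require untreated thymus and other organs at risk from the mutation. Our mice have no Cre gene and receive only short-lived, local mRNA, so that source of recombination is absent.

1. Collect both oviducts one week after surgery. This allows reporter protein to accumulate and provides an internal control.
2. Take the adjacent ovary and uterine horn, because misplaced injections would most likely label neighboring tissue.
3. Process the same tissues from buffer-only animals, because they establish background fluorescence.
4. Stain sections for keratin and divide tdTomato-positive epithelial cells by all epithelial cells. This keeps differences in stromal content from distorting efficiency.
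5. Approve the operator when labeling is reproducible and confined to the injected oviduct, since that demonstrates accurate delivery. No additional organs are needed for this check.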